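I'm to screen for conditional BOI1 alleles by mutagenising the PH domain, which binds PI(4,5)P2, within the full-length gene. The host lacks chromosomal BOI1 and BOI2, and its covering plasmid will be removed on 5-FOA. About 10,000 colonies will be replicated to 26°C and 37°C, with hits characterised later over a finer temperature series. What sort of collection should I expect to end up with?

The usual fear is that the paralog will mask every defect, but BOI2 is deleted here.

I'm less comfortable that a single extreme condition decides which candidates survive. This assumes that anything failing a moderate test would also fail a severe one. Cells adjust to their conditions, though, and an adjustment that grows with the stress can prop up the very function I'm trying to knock down.

In this screen the stress is heat, and one adjustment is a rise in PI(4,5)P2. More lipid might keep a weakened PH domain working. That explanation is unproven, but the behaviour is real: certain alleles altered near Boi1's lipid pocket grow at 26°C, fail at 35°C and largely recover at 37°C. I should therefore expect a collection restricted to mutants that fail at the top temperature, with any that recover thrown out as healthy. I can't estimate the missing share, since the evidence covers only a few related alleles. A poor yield could wrongly persuade me that this domain rarely gives conditional mutants.

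The finer series comes too late to retrieve discarded colonies, so the intermediate temperature belongs in the primary screen. I'll replicate every plate to 26, 35 and 37°C, score after two days, and pick whatever grows at 26°C but fails on either warm plate. If there's room for only one warm set, it goes at 35°C.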